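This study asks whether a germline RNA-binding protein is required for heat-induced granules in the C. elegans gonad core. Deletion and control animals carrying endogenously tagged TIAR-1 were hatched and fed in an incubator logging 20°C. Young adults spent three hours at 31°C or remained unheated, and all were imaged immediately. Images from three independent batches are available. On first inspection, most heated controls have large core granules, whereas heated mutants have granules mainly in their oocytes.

Responsive oocytes beside an unresponsive core can result from rearing at 24°C, which largely prevents big core granules even in normal animals. These worms developed at a logged 20°C, so that explanation does not apply. We will compare genotypes directly using the existing images.

A scorer blind to group will assign each animal's core to the large, small or absent category, leaving out perinuclear P granules. Size thresholds will be fixed beforehand from heated and unheated control images. Oocytes will receive a separate score.

The primary outcome will be the number of animals with large core granules divided by the number scored. We expect this to be roughly nine tenths in heated controls and near zero without heat. We will report the mutant-minus-control difference among heated animals for each batch, together with a batch-stratified estimate and its 95% confidence interval.

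A consistent reduction will be read as evidence that the protein promotes large core granule formation under this regimen. Conclusions about embryo survival would require separate measurements.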